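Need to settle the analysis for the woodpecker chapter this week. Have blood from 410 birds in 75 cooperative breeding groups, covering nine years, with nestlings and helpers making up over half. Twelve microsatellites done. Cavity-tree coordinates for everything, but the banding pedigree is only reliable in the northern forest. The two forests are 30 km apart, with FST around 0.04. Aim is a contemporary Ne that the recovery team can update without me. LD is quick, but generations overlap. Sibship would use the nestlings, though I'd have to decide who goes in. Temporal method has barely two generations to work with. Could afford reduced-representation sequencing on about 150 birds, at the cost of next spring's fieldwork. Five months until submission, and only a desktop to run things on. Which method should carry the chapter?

I'd let LD carry the chapter, estimated separately for each forest and checked against the northern pedigree. It runs in seconds, and the recovery team can repeat it with the same twelve markers. Keep the field season, since sequencing would tighten the intervals but leave the generation overlap and could swallow your five months.

1. Define the sample as adults alive in a recent two- or three-year window, including breeders and adult helpers, each counted once. Aim for at least 50 per forest, spread across groups. Leave out nestlings so broods don't dominate, but don't purge adults by relatedness.

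2. Keep the forests apart, because pooling at an FST of 0.04 adds mixture LD. Screen for null alleles, and run with and without obvious immigrants.

3. Use NeEstimator with jackknife intervals and an allele frequency cutoff of 0.02, showing 0.01 and 0.05 as sensitivity checks. Choose monogamy if the pedigree supports lasting pair bonds, and state that choice prominently, since it roughly doubles the estimate.

4. Acknowledge that mixed-age adult samples tend to underestimate generational Ne. Add a breeders-only run to show how much the helpers matter.

5. Calculate demographic Ne for the north from generation length and variance in lifetime reproductive success, including birds that never bred. If too many lifetimes are incomplete, use age-specific survival and fecundity in AgeNe.

Sibship in COLONY is a useful supplement for your best-sampled nestling cohorts, with all siblings retained and adults as candidate parents. It would be the better lead if the team wanted annual effective breeders and could sample most nests, but your existing cohorts are probably thin once split by year and forest. Skip the temporal method, as age structure biases it badly over so short a span.

Run LD this week. If the upper limits are infinite, report the lower bounds and lean on the northern demographic estimate. For the handover, leave a sampling protocol, saved settings and reference DNA so another lab can match your allele calls.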